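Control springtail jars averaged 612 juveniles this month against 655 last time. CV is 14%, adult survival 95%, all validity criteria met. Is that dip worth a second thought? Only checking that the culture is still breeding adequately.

No, the culture is breeding well. The drop from 655 to 612 is under 7%, which is ordinary variation between runs and small beside your 14% CV between jars.

Assuming these are Folsomia candida under OECD 232, you have about six times the required 100 juveniles per jar, with survival and CV comfortably inside their limits. Log the mean and carry on as usual.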